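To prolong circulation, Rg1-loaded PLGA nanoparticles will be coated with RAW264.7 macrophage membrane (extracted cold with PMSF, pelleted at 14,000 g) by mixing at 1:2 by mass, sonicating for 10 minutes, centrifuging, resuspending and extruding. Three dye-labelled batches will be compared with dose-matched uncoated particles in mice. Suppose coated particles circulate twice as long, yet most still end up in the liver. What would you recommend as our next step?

Liver uptake and longer circulation are quite compatible. Particles too large for renal filtration mostly end up in the liver and spleen, and a membrane coat generally delays that uptake without abolishing it.

Could the coating steps have stripped or degraded the membrane proteins? Some loss is possible, especially if the sample warms during sonication, but integral proteins usually stay with the bilayer through sonication and extrusion. Damage would need to be extensive to justify rebuilding the process, and doubled circulation across three batches suggests a working coat. Liver accumulation is no evidence of damage, since intact coats give it too.

What the dye cannot tell you is whether Rg1 stays aboard. Rg1 is fairly water-soluble, so some may escape during coating or soon after injection. Modest processing losses can be corrected by dosing on measured drug content, but release much faster than particle clearance would erase the benefit of the coat.

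I would accept the twofold gain, keep the formulation and move on to measuring drug delivery. Assay Rg1 in the finished particles and its release in serum, checking dye retention in the same samples. Then compare coated particles, uncoated particles and free Rg1 at equal Rg1 doses, using LC-MS/MS on plasma, liver and your target tissue in the disease model. If target exposure improves, proceed to efficacy with routine liver safety measurements. I would revisit the formulation only if it doesn't.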